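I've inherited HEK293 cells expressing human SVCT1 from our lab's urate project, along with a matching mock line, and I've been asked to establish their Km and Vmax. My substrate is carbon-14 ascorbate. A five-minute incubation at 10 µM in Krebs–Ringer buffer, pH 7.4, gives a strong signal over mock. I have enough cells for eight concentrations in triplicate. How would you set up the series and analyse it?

SVCT1 kinetics need a special buffer when the substrate is urate, which is hard to dissolve at the millimolar levels required. In that case pH 10 is useful, because brief urate uptake is about as fast there as at pH 7.4, subject to a tracer check. Your substrate is ascorbate, which dissolves readily far beyond saturating concentrations. Run a conventional series at pH 7.4.

1. Prepare 10, 25, 50, 100, 200, 400, 800 and 1,600 µM ascorbate. Make the solutions fresh to limit oxidation, and keep pH and sodium constant.
2. Confirm that uptake is linear through five minutes at both ends of the range, and shorten the incubation if necessary.
3. Assay both lines at every concentration, then wash with ice-cold buffer and measure counts and protein.
4. Convert counts to picomoles per milligram per minute using each solution's specific activity, and subtract the mock rates.
5. Fit v = Vmax × S/(Km + S) by nonlinear regression.

Check that your highest concentration is several times the fitted Km, and report both constants with confidence intervals.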